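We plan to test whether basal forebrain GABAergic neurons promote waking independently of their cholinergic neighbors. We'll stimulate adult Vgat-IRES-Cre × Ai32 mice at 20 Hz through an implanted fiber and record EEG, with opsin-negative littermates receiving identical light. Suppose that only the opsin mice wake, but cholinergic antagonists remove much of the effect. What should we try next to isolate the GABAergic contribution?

Heating or visible light would be the first worry, but neither would explain waking that is absent in identically illuminated controls. Before changing the pulses, consider that your targeting is decided by each cell's past. When an inherited construct is unlocked for good by even temporary gene activity, an adult manipulation can reach cells that stopped expressing that gene long ago.

Here the lasting product is channelrhodopsin. If cholinergic neurons carry it, your light drives them directly, and you might wrongly decide that GABAergic neurons work by recruiting them. A Vgat cross with a ZsGreen reporter can label most cholinergic neurons in this region. For Ai32 that remains a suspicion, especially as labs get differing results, so stain your sections for ChAT and look for overlap with the opsin's YFP tag.

For Vgat-IRES-Cre, the better route is adult virus, which labels only a few percent of cholinergic neurons. Inject Cre-dependent opsin AAV into driver-only mice at about eight weeks, and wait four weeks. About 30 nl suits patching, but pilot the coverage needed for behavior. Give controls a fluorophore-only virus, and confirm targeting by Vgat in situ hybridization. For a cholinergic comparison, ChAT-Cre × Ai32 is usually as specific as virus, provided you exclude the occasional mouse with obvious off-target expression and confirm that at least 95% of labeled cells contain ChAT.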